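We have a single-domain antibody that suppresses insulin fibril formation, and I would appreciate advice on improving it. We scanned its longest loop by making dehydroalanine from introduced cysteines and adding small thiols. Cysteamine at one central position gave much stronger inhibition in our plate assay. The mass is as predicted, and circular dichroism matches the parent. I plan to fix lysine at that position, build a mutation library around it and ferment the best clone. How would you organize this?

Your winning residue passed through dehydroalanine, which means that its alpha carbon lost its original configuration. The material in your wells is a D/L mixture, while every library member would contain only L-lysine. The benefit could come from the D epimer or from a slight reorganization of the loop, and both are compatible with your mass and spectrum. Assume for now that lysine will lose the benefit and may not even retain parental inhibition. This warning rests on sparse evidence with no settled mechanism, so make the single mutant before committing to a library.

First, and most importantly, assay four proteins over the same dilutions: parent, cysteamine adduct, lysine mutant, and lysine mutant subjected to the entire modification procedure. The treated mutant reveals whether the procedure itself improves inhibition.

Second, examine cysteamine at the flanking positions in your scan. Similar gains there would suggest a general charge effect. Also treat the parent and verify that its mass stays constant, to exclude reaction at native disulfides.

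Third, compare mechanisms. Obtain k₊kₙ and k₊k₂ from unseeded curves, where k₊ describes elongation, kₙ primary nucleation and k₂ secondary nucleation. Use roughly 30% preformed fibrils to measure elongation alone. Build on lysine only if it matches the adduct in these effects and in dose response.

Fourth, allocate the fermentation to the cysteine precursor in the meantime. Reduce and desalt it, then incubate 75–100 μM protein with 500 equivalents of 2,5-dibromohexanediamide at pH 8 and 37°C for five hours. Add 500–1,000 equivalents of thiol, allowing about an hour at an accessible site. These are small-scale conditions, so monitor conversion by LC-MS and retest inhibition after scaling, as the epimers weigh the same.

Fifth, seek improvements among cysteamine's near relatives, beginning with its dimethylated analogue, and track melting temperature alongside potency.

As an optional exploration, make the L-only adduct from the precursor with 2-bromoethylamine and see whether it retains the activity.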